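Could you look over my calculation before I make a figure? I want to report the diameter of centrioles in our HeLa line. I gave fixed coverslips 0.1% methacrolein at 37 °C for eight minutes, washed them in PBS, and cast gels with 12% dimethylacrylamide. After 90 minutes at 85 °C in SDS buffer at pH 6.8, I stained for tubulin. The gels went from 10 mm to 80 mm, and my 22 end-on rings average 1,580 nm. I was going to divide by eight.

Go ahead and divide. Your gel factor is 80 ÷ 10 = 8.0, which makes the native diameter 1,580 ÷ 8.0, or about 198 nm.

That calculation becomes misleading when cells sit in methacrolein for much more than ten minutes. Dense structures then swell less than their surroundings, and after hours a centriole may enlarge only about fivefold inside an eightfold gel. Your coverslips had eight minutes followed by washing, which is within the 7–10 minute optimum. You have no reason to apply a correction or prepare new samples on that account.

For the figure, convert each ring with the factor of the gel it came from, measured in the state in which you imaged it. Take all diameters at a consistent position along the centriole, and plot the individual values with their mean and standard deviation. In the legend, give the antibody, the gel factor, and how you defined diameter. When you make the customary comparison with an independent native value, choose one obtained with the same marker.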